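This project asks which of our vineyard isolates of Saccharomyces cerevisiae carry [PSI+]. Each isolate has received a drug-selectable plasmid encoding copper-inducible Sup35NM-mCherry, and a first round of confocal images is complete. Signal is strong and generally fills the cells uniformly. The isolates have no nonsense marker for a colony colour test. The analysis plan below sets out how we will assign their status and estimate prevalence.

**Primary data.** The existing uniform images will support no negative calls. Sup35NM-mCherry usually looks diffuse even in [PSI+] yeast, so it could make us miss whole carrier strains. Cleavage into fragments that fluoresce but stay soluble is the probable cause. We will treat these isolates as unresolved and rescore the collection with Sup35NM-GFP, substituting Sup35NM-TagRFP-T wherever red is required.

**Batch acceptance.** Every session will include established [PSI+] and [psi-][pin-] references bearing the same construct. All cultures will receive 50 µM copper sulfate for the minimum time that produces obvious foci in the positive reference. If that reference shows none, the session's negatives are void.

**Scoring.** We will divide cells with foci by fluorescent cells examined and compare this fraction with both references. Rings and rods will form a separate category, indicating possible new aggregation in a [psi-][PIN+] isolate.

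**Confirmation.** Calls will be verified by testing for SDS-resistant Sup35 with semi-denaturing agarose electrophoresis. The alternative, loss of suppression after three passages on 4 mM guanidine hydrochloride, needs a marker we lack. Prevalence will be confirmed positives divided by resolved isolates, with unresolved isolates reported alongside.

**Troubleshooting.** For any questionable construct, we will prepare non-denaturing glass-bead lysates of both references, mix them with room-temperature SDS buffer to preserve fluorescence, and run SDS-PAGE. The fluorescence scan will cover the wells, which retain aggregates. Little well signal and prominent fragments in the positive, relative to GFP, will suggest cleavage. We will then switch tags, since MG132 and deletion of PEP4 or PRB1 do not rescue foci. Functional assays will not qualify a reporter, because an active fusion can still image badly. Nor will immunoblots, which cannot distinguish dark fragments from fluorescent ones.

**Scope.** The protease is unidentified and the explanation remains tentative. The concern is established only for overexpressed yeast Sup35NM tagged at its C terminus through a two-residue linker, so any redesign will need its own positive control.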